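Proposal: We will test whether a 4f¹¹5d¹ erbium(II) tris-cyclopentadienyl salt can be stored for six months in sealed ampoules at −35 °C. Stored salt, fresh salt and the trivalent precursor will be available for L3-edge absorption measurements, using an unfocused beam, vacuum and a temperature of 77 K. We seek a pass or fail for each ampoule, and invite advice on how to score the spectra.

Review: Most readers will ask about beam damage, but a cold, evacuated sample in an unfocused beam is already suitably protected. My concern is that good and spoiled material will peak at almost the same energy. Signals that close merge and get a single label, much as one tidy peak in a mass spectrum of natural organic matter can conceal several compositions. A 5d electron shifts the white line by only 0.2–1 eV, so partly oxidized ampoules could pass, exaggerating the shelf life.

Please score the second derivative. The precursor shows a separate minimum 2–3 eV below its white-line maximum, which the divalent salt lacks. Add a 1:1 mixture of fresh salt and precursor, in which that minimum is weakened, and measure everything identically against a foil. Apply throughout the lightest smoothing that makes the precursor's feature reproducible. Pass an ampoule as showing no detectable precursor-like erbium(III) only if the minimum is absent while both controls show it at similar noise. Because decomposition products may lack the feature, also require a white line slightly below the precursor's that moves up after exposure to air.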